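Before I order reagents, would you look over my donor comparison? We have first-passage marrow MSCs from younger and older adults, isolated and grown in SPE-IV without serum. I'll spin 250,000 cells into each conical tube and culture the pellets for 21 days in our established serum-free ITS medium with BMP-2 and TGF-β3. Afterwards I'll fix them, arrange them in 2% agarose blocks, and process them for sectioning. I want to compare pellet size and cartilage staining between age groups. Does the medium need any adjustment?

The standard approach is to withdraw expansion medium completely and switch to ITS induction medium, and its weakness appears when serum-free-expanded marrow MSCs are cultured dispersed in agarose. There they can die by about day 10, and retaining 5% SPE-IV during induction helps keep them alive. Your cells, however, spend the whole culture as pellets and meet agarose only after fixation. Pellets do not need the supplement, so use your established medium unchanged.

Wash off the expansion medium, resuspend equal cell numbers in induction medium, and centrifuge as planned. Prepare several pellets per donor and feed them every two to three days, using the same growth factor lots for both age groups. On day 21, photograph them against a scale before fixing and embedding.

Put younger and older donors in each block so that staining variation affects both alike. Stain comparable central sections for proteoglycan and type II collagen, and score them blind to age. Average the pellets within each donor, then compare the groups with donors as your independent replicates.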